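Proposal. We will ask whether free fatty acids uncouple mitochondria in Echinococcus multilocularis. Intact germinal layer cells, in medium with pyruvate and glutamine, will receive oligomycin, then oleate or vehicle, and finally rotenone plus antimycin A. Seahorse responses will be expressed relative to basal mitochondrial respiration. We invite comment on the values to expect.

Review. Your unit of response exists only if the final treatment shuts down the process under study. Where a shutdown fails, continuing activity gets booked as background, and the unit shrinks towards nothing.

I expect that here. In one laboratory's experience, rotenone plus antimycin A leaves these cells' consumption near 100%, against 20–30% in typical mammalian cells. Your percentages could be enormous or negative whatever oleate does, and you might conclude that the mitochondria scarcely respire. Yet FCCP still stimulates and depolarizes them. The insensitivity is unexplained, and the residual rate cannot be taken as non-mitochondrial.

Whether oleate uncouples them remains open. To find out, add a preliminary comparison of inhibitors and vehicle, with mammalian cells as a stock control. If insensitivity is confirmed, delete the last injection and its correction. Report the change on adding oleate divided by the same well's preceding rate, with vehicle and about 0.5 µM FCCP on every plate. Claim uncoupling only if that fraction exceeds the vehicle response and TMRE imaging also shows a loss of membrane potential.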